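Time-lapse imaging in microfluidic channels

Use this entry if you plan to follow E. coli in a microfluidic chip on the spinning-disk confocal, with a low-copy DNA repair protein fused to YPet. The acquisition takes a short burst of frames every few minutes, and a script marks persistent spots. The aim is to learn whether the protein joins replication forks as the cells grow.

1. For each target, make a YPet-only strain by removing the target's coding sequence and keeping its expression signals. In manually scored, growing E. coli, free Venus from the recG or rep promoter forms apparently immobile foci in about 30% of cells. Untagged cells, at under 1%, miss this.
2. Measure that strain in the chip before interpreting any fusion. Findings vary from lab to lab, and the background for YPet on this instrument is unproven.
3. Check that it roughly matches the fusion in brightness, because unequal signals can create or mask an excess.
4. Load untagged cells too, since they define autofluorescence.
5. Image washed stationary-phase fusion cells with salts flowing in place of medium, to test whether spots require replication.
6. Use identical acquisition and script settings on coded samples in at least three experiments, so that you know the replicate variation.
7. Accept fork binding only when the growing fusion exceeds both the YPet-only and non-replicating samples by more than that variation. If it fails to exceed YPet alone, record binding as not detected.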